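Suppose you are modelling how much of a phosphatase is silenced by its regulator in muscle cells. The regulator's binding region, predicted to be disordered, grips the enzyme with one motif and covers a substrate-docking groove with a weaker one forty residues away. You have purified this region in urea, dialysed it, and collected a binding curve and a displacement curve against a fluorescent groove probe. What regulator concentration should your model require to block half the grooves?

Before either curve goes into that model, make the protein again without denaturant. A region with no predicted domain can still have local structure that lets both motifs land together, and dialysis may not bring it back. The strong motif holds on regardless, so your binding curve looks respectable while the groove stands largely open. Your model could then demand far too much regulator.

So lyse cold with lysozyme, and keep urea, guanidine and heat away through storage. Prepare a weak-motif deletion and an inactive-anchor mutant alongside. Measure overall affinity without washes, determine the probe's affinity for this batch of enzyme, and repeat the displacement.

What should you see? If the motifs cooperate well, the fitted competition constant approaches the overall dissociation constant, and the deletion weakens binding. Now compare your old batch. If it has lost much more competition than binding, and its mass is intact, suspect conformation. Simply having less active protein would weaken both alike.

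The evidence for this effect is narrow, so let that comparison tell you whether your regulator is susceptible. Build the model on the native values.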